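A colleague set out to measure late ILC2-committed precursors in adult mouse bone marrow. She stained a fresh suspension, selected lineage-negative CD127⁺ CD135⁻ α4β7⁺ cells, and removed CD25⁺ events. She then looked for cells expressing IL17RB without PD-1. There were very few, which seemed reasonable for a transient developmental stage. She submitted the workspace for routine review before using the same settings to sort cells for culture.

**Review:** The count is probably too low, chiefly because it requires α4β7. Uncommitted progenitors express plenty of this integrin, but levels sink with the onset of IL17RB and stay low as PD-1 is lost. Most late precursors were therefore excluded before she looked for them.

Some remaining events may also be ILC2s, around 5% of which lack CD25. ST2 is needed to remove them. Switching to an IL18Rα-low gate would not help, since IL18Rα continues through commitment and declines only once cells have become ST2⁺.

She should repeat the work in this order.

1. Identify viable single cells negative for CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 and Ter119.
2. Carry forward all CD127⁺ CD135⁻ events, whatever their α4β7 or CD25 signal.
3. Draw an ST2⁻ IL18Rα⁺ gate.
4. Within it, separate the PD-1⁻ IL17RB⁺ targets from double-positive early precursors and PD-1⁺ IL17RB⁻ uncommitted progenitors.

Thresholds should come from fluorescence-minus-one tubes. The uncommitted progenitors show what positive PD-1 and IL18Rα staining looks like, while ILC2s do the same for ST2 and IL17RB.

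Next, she should compare α4β7 histograms for the three fractions, looking for a decline from progenitors to late precursors. Applying her old gate to the new target population will reveal its cost in her samples, which is useful because the loss is not precisely known.

A separate intracellular stain should show neither T-bet nor RORγt. GATA3 brightness is an unreliable guide, being high before commitment and somewhat lower in late precursors. Finally, five days on OP9-DL1 with IL-7 (20 ng/ml) and SCF (50 ng/ml) should yield mainly CD25⁺ ICOS-high ILC2s.

Her report should acknowledge that this staging rests on limited evidence and that only clonal assays could establish commitment cell by cell. Inflamed mice, other tissues and other species would need fresh validation.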